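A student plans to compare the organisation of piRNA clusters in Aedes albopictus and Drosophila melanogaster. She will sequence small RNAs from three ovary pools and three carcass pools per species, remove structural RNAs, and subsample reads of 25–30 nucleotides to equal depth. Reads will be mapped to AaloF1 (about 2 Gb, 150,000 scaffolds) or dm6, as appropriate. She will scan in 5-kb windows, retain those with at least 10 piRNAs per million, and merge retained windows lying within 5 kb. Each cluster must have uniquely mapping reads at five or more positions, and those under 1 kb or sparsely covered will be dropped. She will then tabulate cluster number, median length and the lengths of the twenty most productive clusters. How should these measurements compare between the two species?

She will probably call many more clusters in Aedes, with its top twenty likely to look shorter than the great ovarian clusters of Drosophila. However, those differences cannot be taken as differences in biological organisation, because the assemblies are so unequal.

The dm6 assembly consists largely of chromosome arms, so loci such as 42AB and flamenco, roughly 200 kb each, can be recovered in long stretches. AaloF1 averages only about 13 kb per scaffold. Many scaffolds are much longer than that, but breaks and gaps concentrate in repeats, which is where piRNA clusters lie. Windows cannot merge across scaffolds, so one long mosquito cluster can become several short ones, raising the count and cutting the lengths. Its reads are divided too, which changes the top twenty. Redundant copies of the same locus can also remove unique mappings, causing real clusters to be dropped. The medians may differ less, since small calls near the window size will be common in both species.

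Some differences should be real. Aedes has a roughly tenfold larger genome and abundant somatic piRNAs, whereas fly carcasses have few. Equal depth and replication cannot separate these effects from fragmentation, because every mosquito library uses the same reference.

She should map to a long-read Aedes assembly, such as AalbF2 or a successor, and flag clusters near scaffold ends. Fragmenting dm6 comparably and rerunning the analysis would indicate how much difference assembly alone can create.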